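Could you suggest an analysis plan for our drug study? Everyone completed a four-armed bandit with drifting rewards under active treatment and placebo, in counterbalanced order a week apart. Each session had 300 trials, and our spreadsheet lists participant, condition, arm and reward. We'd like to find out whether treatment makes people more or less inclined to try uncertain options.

Prioritise perseveration lasting several trials. A last-choice term misses it, and treatment changes in it may disguise changes in exploration.

1. Reset traces each session, then update every arm after each choice: H ← H + α(1[chosen] − H).
2. Compute Kalman reward expectations μ, and count distinct alternatives U sampled since each arm's last use.
3. Fit softmax[β(μ + φU + ρH)], with hierarchical treatment shifts on β, φ and, crucially, both ρ and logit α.
4. Cross-validate against α = 1 and Kalman uncertainty, reporting φ's shift under each, since the masking and the count's advantage remain provisional.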